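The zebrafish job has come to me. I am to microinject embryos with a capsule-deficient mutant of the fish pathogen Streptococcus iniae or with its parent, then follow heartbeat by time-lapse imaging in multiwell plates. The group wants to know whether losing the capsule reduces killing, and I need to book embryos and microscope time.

I could use one dose that kills every embryo, but overlapping curves would leave me unsure. In fruit flies, a Providencia alcalifaciens mutant can pass for wild type at a fully lethal dose and kill later and less often just beneath it. Embryos may or may not behave that way, so I should check, even if our usual dose picks up other mutants. I will dilute the parent until a few embryos survive, then compare both strains there as well, plating to confirm equal live counts. I am booking enough for a titration and two doses.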